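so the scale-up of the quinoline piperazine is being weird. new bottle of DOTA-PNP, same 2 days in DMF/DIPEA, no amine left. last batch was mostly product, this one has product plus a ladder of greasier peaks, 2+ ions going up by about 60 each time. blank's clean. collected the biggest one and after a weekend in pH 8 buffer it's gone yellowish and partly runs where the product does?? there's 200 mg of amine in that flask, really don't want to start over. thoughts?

Your batch is probably fine. Steps of 60 at 2+ fit extra nitrophenyl groups (121 Da each), presumably esters on DOTA's remaining acids. The new bottle may be responsible. At pH 8 they slowly hydrolyse to your product and yellow nitrophenolate, just as you saw. Heat should cleave them faster.

- Stir an aliquot of the reaction mixture at 70 °C for 3 hours. If LC-MS shows the ladder collapsing into product, heat the rest before concentrating or acidifying, since base should help. If adducts linger, continue with hourly checks, stopping if anything degrades.
- If heating fails, dilute an aliquot with water and follow it for a few hours at room temperature and pH 10 to 11 (dilute NaOH), or 12 if sluggish. If that works, strip most of the DMF and treat the rest likewise, maintaining the pH. Avoid ammonia and Tris, which can form amides.
- Cool, concentrate, take up in water at about pH 3, wash out nitrophenol with ether, and purify as usual.

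Check any surviving peak for bis-amide, which needs separating, and run the new bottle by LC-MS before reusing it.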